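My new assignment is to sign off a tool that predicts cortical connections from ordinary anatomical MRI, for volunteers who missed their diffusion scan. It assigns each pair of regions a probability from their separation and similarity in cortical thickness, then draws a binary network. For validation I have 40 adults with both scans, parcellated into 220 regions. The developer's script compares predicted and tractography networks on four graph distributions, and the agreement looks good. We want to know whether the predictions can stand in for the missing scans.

In human cortical networks, short edges support much of the clustering, probably because they close so many triangles, while long edges do more to settle hub identity. The script's largest distribution gap, max(KS), consequently reacts more to misplaced short edges. Predicting from anatomical MRI does not change this. The tool could pass with almost every long connection wrong.

My first priority is to measure those connections directly. For each adult, I will split edges at 30 and 90 mm. In each band I need shared edges divided by tractography edges, and false predictions divided by all predicted edges. I also need the rank correlation of regional degrees. Pooled recovery would let the plentiful short edges hide a failure.

Next I should learn what the score notices here. The rewiring evidence comes from a single network, so I cannot borrow its magnitudes. I will progressively exchange measured edges for absent ones of similar length, moving each once, in shortest-first, longest-first and random order. I will average about 30 runs, following all four KS components and degree correlation.

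Does thickness contribute anything? I will refit with distance alone, then with similarity between spatially smoothed random maps. If they score equally well, the fit gives thickness no special credit.

For a pass mark, I will compare the adults' measured networks with each other at the same parcellation and density. Predictions should reach that range on both max(KS) and degree correlation.

Finally, within each 10 mm distance window, I will compare how often the most probable quarter of pairs are connected with that window's overall density. Chance performance at long distances would mean asking for a different rule, since choosing other draws is unlikely to help.

Any approval will cover binary cortical networks only. Weighted or subcortical versions would need their own validation.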